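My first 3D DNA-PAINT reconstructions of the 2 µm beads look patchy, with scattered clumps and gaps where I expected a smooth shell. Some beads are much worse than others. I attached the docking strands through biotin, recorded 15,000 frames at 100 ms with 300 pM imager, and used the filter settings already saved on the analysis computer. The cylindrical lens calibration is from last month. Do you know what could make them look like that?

I'd first suspect too few binding events to fill in the shell. Streptavidin beads can offer far fewer accessible sites than their nominal capacity, perhaps only hundreds to a few thousand at your size if the docking strands are hybridized to a biotinylated linker. Expected visits per site are on-rate × concentration × time, so assuming 10⁶ M⁻¹ s⁻¹, your movie gives 0.45 and misses about two thirds of the sites. Each event spanning several frames then looks like a clump.

Watch the raw movie of a bad bead, then replot with the filters relaxed. Width or ellipticity cuts meant for 2D data discard valid astigmatic spots. If blinks are isolated and scarce, try 1 nM and 40,000 frames. Merge consecutive localizations into events and divide the whole-bead count by visits per site for a rough site number, since a sparse coating will stay dotted however long you image. If you instead see overlap or continuous glow, spots are being misfitted or rejected, so try 30 to 50 pM imager, or dilute the docking strand with an inert biotinylated one.

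Gaps that follow height point to the optics. Astigmatism typically covers only about 1 µm, and the bead distorts light from its far side, so judge the lower cap first. Recalibrating is quick, but an old calibration mostly distorts shape and is unlikely to explain differences between beads.

Finally, reconstruct each half of the movie separately after drift correction. Clumps appearing in only one half suggest sparse sampling or stuck imager. Patches that recur with well-separated blinks may be real, since streptavidin coatings can be uneven. Check with a stably hybridizing fluorescent probe by confocal microscopy, and if they persist, try another bead lot or click-coupled DNA.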